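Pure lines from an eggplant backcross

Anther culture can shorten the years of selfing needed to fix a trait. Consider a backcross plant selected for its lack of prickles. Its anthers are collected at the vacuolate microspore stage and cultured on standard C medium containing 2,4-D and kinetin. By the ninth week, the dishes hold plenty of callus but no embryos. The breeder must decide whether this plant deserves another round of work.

Test another induction medium before judging the plant. Correctly staged anthers that only form callus on C can produce embryos directly, within a month, on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Extra anthers on C are unlikely to help, because they receive the same developmental cues. Since support for this recipe is narrow, run both media with three replicates of 15 anthers each, and record embryos apart from callus. Scale up whichever yields normal embryos.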